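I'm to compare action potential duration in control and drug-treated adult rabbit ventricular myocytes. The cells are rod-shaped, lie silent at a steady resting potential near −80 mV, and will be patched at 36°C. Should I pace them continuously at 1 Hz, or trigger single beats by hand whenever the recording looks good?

Either way, both groups get an intervention that touches the process I'm measuring, and that can conceal an effect. A fluorescent actin label can itself partly correct a yeast mutant's shape, possibly hiding a treatment's benefit.

In spontaneously beating stem-cell cardiomyocytes, pacing can likewise hide a duration difference, probably by cutting short the voltage drift before each natural beat. But that requires a drift to interrupt. My cells sit still until excited, as they would while awaiting a beat in the heart.

Regular pacing it is, since irregular intervals would only add scatter. I'll stimulate at 1 Hz, wait for the duration to settle, and average ten consecutive beats per cell.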